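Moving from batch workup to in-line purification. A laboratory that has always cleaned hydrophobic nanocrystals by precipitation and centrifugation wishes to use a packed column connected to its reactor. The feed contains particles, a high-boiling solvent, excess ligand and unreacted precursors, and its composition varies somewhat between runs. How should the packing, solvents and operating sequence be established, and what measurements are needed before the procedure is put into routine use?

Start with catch and release on nonporous C18 glass beads of about 75 to 150 µm, which give low backpressure and have no pores to trap particles. Unlike the batch workup, load with a solvent that is immiscible with the crude, so the oil coats the beads and holds the particles in a film. The usual antisolvent may instead give loose flocs that adhere poorly.

1. Establish the solvents in vials, since capture may not work with every formulation. Shake crude with beads and each candidate, looking for coated beads rather than flocs or floating droplets. Methanol is a good start for octadecene, with hexane or toluene for elution.
2. Slurry pack a 5 to 10 mL bed, settle it above the working flow and close any headspace. Fit a pressure sensor, relief valve and waste diverter.
3. Cool the feed, keeping it warm enough that precursors stay dissolved. Condition with methanol, and mix methanol into the feed immediately before the bed to limit tubing deposits, initially at three to five volumes.
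4. Load at about 0.2 bed volumes per minute until outlet absorbance shows breakthrough. Use half to two thirds of that load routinely, based on the most difficult feed.
5. Wash with about five bed volumes of methanol, then about one of ethanol, which extracts oil and ligand more strongly. Shorten the ethanol wash if particles escape. Elute with three to five bed volumes including a short soak, then re-equilibrate. Analyse fractions to trim these volumes.

Before routine use, measure particle recovery by absorbance across all streams, residual solvent and free ligand by NMR, total organics by thermogravimetry, and elemental ratios by ICP to reveal leftover precursors. Compare spectra, quantum yield, TEM size distribution and storage stability with batch-purified material from the same crude. Ligand loss matters as much as contamination, so shorten the wash if brightness or dispersibility falls.

Set acceptance limits from the intended use, then test the extremes of particle and ligand concentration in triplicate, because excess ligand can shift miscibility and wetting. Run at least twenty cycles with periodic blanks, tracking pressure, recovery and carryover to decide when to repack.

A continuous reactor needs two alternating columns or a holding vessel. If alcohol damages the particles, size exclusion in toluene is gentler, while solvent-resistant membrane diafiltration often suits larger throughputs.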